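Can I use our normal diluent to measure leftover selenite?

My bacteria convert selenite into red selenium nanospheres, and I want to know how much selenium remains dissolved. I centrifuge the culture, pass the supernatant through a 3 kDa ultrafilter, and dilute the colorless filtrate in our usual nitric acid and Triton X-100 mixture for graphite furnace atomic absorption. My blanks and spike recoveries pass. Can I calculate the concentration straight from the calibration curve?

Yes. Triton is a concern when it contacts naturally capped selenium particles, which it can clump more than boiling SDS does despite stripping less coating. That finding varies among labs, so if you ever wash the particles with detergent, test their composition and aggregation separately.

Your ultrafilter removes the particles before Triton is added, leaving no cap to disturb. Read the blank-corrected signal against standards in the same diluent and multiply by the dilution factor. Report total dissolved selenium, because atomic absorption does not distinguish selenite from other dissolved forms.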